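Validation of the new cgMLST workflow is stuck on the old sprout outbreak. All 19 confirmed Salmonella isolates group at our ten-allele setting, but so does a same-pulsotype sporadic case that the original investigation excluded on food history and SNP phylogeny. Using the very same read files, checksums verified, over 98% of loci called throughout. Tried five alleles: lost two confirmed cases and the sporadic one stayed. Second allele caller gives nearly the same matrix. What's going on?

Most likely your allele calls are fine and the problem is grouping by distance. An unrelated isolate can be fewer alleles from outbreak members than some are from each other, yet sit outside their clade, and then no cutoff will help. Close relatives are common in clonal serovars such as Enteritidis. cgMLST also ignores intergenic and accessory sequence and counts several SNPs in one gene as a single difference. Identical reads, high call rates and two agreeing callers make a technical fault unlikely.

First, look at the sporadic isolate's distance to each of the 19. Then build a neighbour joining tree from the allele profiles, adding unrelated isolates of the same pulsotype and rooting on an outgroup, and see whether the 19 form a clade without it. Neighbour joining allows unequal rates of change, whereas single or average linkage (UPGMA) can join a close outsider before a divergent true member. Your core loci may still hold too little signal.

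Either way, rerun the SNP analysis on that set with a close reference, using Snippy or the CFSAN pipeline. Run it with and without prophages and recombinant regions masked, and find the SNPs separating the isolate from all 19. If they are scattered and survive masking, they support the exclusion. If they bunch in one region and the separation disappears, the original tree probably overstated the difference. The case could then belong to the outbreak, since sprouts are easily eaten unnoticed and secondary spread happens, so take that back to the epidemiologists. If it remains ambiguous, try wgMLST, and failing that, record the isolate as unresolved.

For the validation, I'd keep ten alleles as a screen, provided it performs well on your other outbreaks, because losing real cases is worse than flagging an extra one. Report 19 of 19 recovered with one documented discordant isolate, and specify that clade and exposure data decide membership, confirmed by SNPs or wgMLST even when distances are small. If your acceptance criterion demands perfect agreement, record a justified deviation.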